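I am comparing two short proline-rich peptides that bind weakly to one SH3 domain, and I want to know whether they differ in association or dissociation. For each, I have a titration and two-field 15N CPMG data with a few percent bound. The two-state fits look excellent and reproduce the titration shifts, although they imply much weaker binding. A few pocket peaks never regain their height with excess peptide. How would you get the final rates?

Data like these arise when a bound peptide keeps switching conformation, which raises the bound R2 and leaves pocket peaks weak. A fit assuming equal R2 values responds by shrinking the bound population, pB. The shifts stay correct while Kd inflates, possibly tenfold, though few data show how common that is.

First check that incomplete saturation cannot explain the weak peaks. Then treat each peptide as follows.

1. Obtain Kd from titration lineshapes or fast-exchanging peaks under the CPMG conditions.
2. Fix pB at [S − √(S² − 4PL)]/(2P), with total sites P, total peptide L and S = P + L + Kd.
3. Refit both fields using the Bloch-McConnell equations, floating free and bound R2 separately per residue and field, one kex, and each residue's |Δω|.
4. Take koff = (1 − pB)kex and kon = koff/Kd, repeating across your Kd and concentration uncertainties.

The fit should be no worse, the shifts should hold, and large bound R2 values should fall on the weak peaks. Report both models' off-rates, and trust only those differences between the peptides that survive both treatments.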